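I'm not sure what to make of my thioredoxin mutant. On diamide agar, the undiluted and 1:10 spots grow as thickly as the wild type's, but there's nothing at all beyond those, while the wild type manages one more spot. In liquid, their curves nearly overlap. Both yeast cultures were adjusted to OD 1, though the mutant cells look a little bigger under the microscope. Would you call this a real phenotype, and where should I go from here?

I'd call it possible mild sensitivity, but not yet a phenotype. One spot in a tenfold series is within the assay's usual variation, and there are three explanations to separate.

- You may have plated fewer mutant cells, because bigger cells give fewer per OD unit. Even a twofold difference can lose the last spot near a survival threshold. Look at the plate without diamide: if the mutant has fewer colonies in its most dilute spots too, loading explains at least part of it.
- The mutant may be sensitive only at low density. Diamide is consumed as it reacts with thiols, so crowded cells can protect one another. Thick growth followed by nothing fits this, and a heavy liquid inoculum could hide the same defect.
- The liquid dose may be too mild to separate the strains. If it barely slowed the wild type, the overlapping curves tell you little.

Next, grow three independent cultures of each strain to mid-log phase and match them by haemocytometer count. Spot threefold dilutions from about 10 million cells per mL onto fresh plates containing no diamide and 0.75, 1 and 1.25 times your current dose. Add the diamide once the agar has cooled to about 50°C, keep both strains on the same plate, and photograph on days two to four.

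For a firm number, spread about 200 cells per plate and express colony counts relative to each strain's untreated count. That cancels the loading difference. Scattered cells may fail at a dose that thick spots or liquid cultures tolerate, so first try the wild type at closely spaced doses from your current one down to about a tenth of it, and use those where it still forms colonies. You can also repeat the liquid curves from OD 0.01 over several doses, watching lag time especially.

If the gap persists and restoring the gene closes it, it's real. If it disappears, that is plausible too, because Trx1 and Trx2 largely cover for each other in budding yeast. In that case, try hydrogen peroxide, which often reveals thioredoxin defects more clearly, or the double mutant. Measure cell size as well, since thioredoxin loss can enlarge cells by slowing S phase.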